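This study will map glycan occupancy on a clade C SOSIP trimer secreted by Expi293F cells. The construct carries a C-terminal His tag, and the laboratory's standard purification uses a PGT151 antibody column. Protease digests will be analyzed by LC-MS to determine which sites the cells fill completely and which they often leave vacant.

PGT145-purified BG505 trimer shows over 20% higher occupancy than tag-purified trimer at a few sites, some remote from the epitope, presumably through selection of a subset. Because our strain and antibody might also give route-dependent values, we will split one harvest between PGT151 and Ni-NTA plus size exclusion, treating neither as ground truth. Sites will be compared individually, since averaging conceals local gaps. Differences exceeding measurement error and recurring in another harvest will be reported as two values, labeled by route. We will call a site full only when both preparations support it.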